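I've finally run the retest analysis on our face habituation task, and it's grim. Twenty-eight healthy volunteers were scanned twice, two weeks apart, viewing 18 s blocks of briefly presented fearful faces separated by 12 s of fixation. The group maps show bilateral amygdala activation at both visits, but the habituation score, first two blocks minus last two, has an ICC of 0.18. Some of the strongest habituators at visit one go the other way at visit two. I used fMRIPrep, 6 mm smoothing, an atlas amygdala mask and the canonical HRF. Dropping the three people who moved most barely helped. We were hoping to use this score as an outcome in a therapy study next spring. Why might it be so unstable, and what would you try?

The likeliest culprit is the difference score. Subtracting two noisy, correlated estimates cancels stable individual differences and adds their errors. Strong group activation doesn't imply reliability, and reversals are expected at 0.18, although with 28 people that ICC could plausibly be anywhere from zero to 0.5.

Next come poor amygdala signal, including contamination from nearby veins, and real change because the faces are familiar at visit two.

To separate these, compare habituation slopes from odd and even blocks within each visit. Poor agreement suggests noise, while agreement within but not between visits suggests state or familiarity. Also check amygdala temporal SNR, and whether fusiform cortex does better.

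I'd then estimate every block separately and fit responses against log block number in a multilevel model. Try Plichta and colleagues' 2014 absolute habituation index, which adjusts the slope for initial response. Extract unsmoothed data from individual amygdala masks, with motion and aCompCor regressors. Fix these choices beforehand so you don't select a lucky ICC.

If that falls short, pilot two or three runs per visit with fresh faces in each and a shapes control. I'd want an ICC of at least 0.6 in new data before tracking individuals. Otherwise, make a clinical measure primary next spring and keep habituation secondary. It can still show a difference between randomised arms, but may need a much larger sample.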